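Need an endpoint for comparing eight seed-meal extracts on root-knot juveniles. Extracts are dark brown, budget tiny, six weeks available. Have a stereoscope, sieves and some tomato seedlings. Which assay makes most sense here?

Count immobile juveniles after exposure, rinsing and a day's recovery in water. Rinsing removes the colour problem, and recovery separates lasting effects from temporary paralysis. Report the result as percentage immobile after recovery, since some still worms may be alive.

- Use J2s hatched within the last two or three days, about 100 in 1 mL, with four replicates per treatment.
- Filter the extracts and try full, quarter and one-sixteenth strength, starting from the same meal weight per volume. Include water and a known nematicide or heat-killed control.
- Expose for 48 hours at about 25°C in capped tubes, since volatiles, especially from brassica meals, can affect neighbouring wells.
- Rinse on a 20 to 25 µm sieve, checking first how many J2s you lose. If yours are coarser, settle and replace the liquid three times.
- After 24 hours in water, count blind, probing still worms with an eyelash. Correct for immobility in the water control and repeat any run where it exceeds about 15%.

Make extracts fresh and check their pH, because fermentation or acidity alone can kill juveniles.

If sediment still hides the worms, put them on tissue over a sieve touching water and count those that crawl through in 48 hours.

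Screen in week one and repeat in week two. Then inoculate tomatoes with about 500 rinsed J2s each from the best two or three treatments and the water control, using five plants apiece. Galls will be countable three weeks later.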